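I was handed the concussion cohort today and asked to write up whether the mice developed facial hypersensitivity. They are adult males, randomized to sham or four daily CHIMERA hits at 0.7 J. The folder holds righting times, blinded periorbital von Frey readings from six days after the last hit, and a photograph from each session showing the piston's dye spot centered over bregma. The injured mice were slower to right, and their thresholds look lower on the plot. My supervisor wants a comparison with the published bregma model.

Is there any reason I can't treat this as an ordinary replication? The thing that would stop me is a different contact point. A strike about 5 mm forward of bregma can delay righting just as much and still leave the face near sham sensitivity, so the dose and righting log alone would not make our cohort comparable. But the photographs put every hit over bregma. Site, sex, energy, schedule and test day all line up, and I can use the published model as my reference.

I'll do the usual analysis, then. I'll reduce the readings to one threshold per mouse, plot every animal, and calculate the injured minus sham difference with a 95% confidence interval. Welch's method will do if the values are reasonably distributed and aren't piled up at a filament limit. I'll report righting separately as a measure of lost consciousness.

If the interval supports a decrease, I'll describe it as periorbital allodynia on day six and set its size beside the published estimate. I see no need to request another site group.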